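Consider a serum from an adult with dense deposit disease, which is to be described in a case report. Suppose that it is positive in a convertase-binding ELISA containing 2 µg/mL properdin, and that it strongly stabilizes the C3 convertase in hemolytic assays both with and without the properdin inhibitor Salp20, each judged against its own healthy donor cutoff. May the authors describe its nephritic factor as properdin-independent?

A verdict drawn hastily from the ELISA alone could mistake a properdin-inhibited antibody for an independent one. Properdin at 2 µg/mL lowers binding only partway, so most sera that act only when properdin is blocked still give a positive well. That danger arises when binding is used as a substitute for a measurement of function.

In this example, function is part of the evidence, and it covers both conditions. Strong stabilization without Salp20 shows that the antibody works while properdin is active, which excludes the inhibited subtype. Strong stabilization with Salp20 shows that it also works when properdin is blocked, which excludes the dependent subtype. Together these results meet the definition of independence.

The positive ELISA agrees with that conclusion but does not have to carry it. Nor is a properdin titration required, since it would only lend support to an assignment that the hemolytic assays make directly.

The authors should describe the nephritic factor as properdin-independent and cite the two hemolytic results as their grounds.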